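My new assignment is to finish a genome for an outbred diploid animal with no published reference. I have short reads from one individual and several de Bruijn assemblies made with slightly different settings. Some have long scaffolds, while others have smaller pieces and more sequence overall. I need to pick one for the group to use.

I cannot equate longer with more complete. One small setting change can shatter a heterozygous assembly, padding it by perhaps half while losing real sequence, and trimming short contigs only hides that.

I will get expected heterozygosity and haploid size from read k-mers, then map reads to every candidate, deduplicate, and measure SNPs per base and depth. Depth should approximate mapped bases divided by haploid size. Where both run low, I will suspect split alleles, and where both run high, merged copies. I want the contiguous candidate that fits those expectations.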